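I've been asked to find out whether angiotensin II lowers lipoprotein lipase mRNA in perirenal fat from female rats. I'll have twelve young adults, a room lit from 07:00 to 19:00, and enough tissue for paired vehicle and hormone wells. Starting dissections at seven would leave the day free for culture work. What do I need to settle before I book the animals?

Each expression ratio I get will come from tissue whose responsiveness may depend on the donor's last day. In males, the hormone lowers this transcript in perirenal fat collected from fed animals 6 or 12 hours after lights-on. It has no detectable effect at lights-on, at mid-dark or after a 12-hour fast. A seven o'clock start could therefore hand me a flat result that I would mistake for a sex difference.

I should leave the chow in, collect at 13:00, and treat each rat's explants with vehicle or 1 µM hormone for 12 hours. Preculture needs one fixed length. It's unclear whether timing still counts after about two days, so longer culture isn't a dependable escape.

Is this sure to work? No. The timing effect isn't established in females, and they might not respond at any hour. It is simply the best-supported starting point. If nothing responds, I'll check food access, depot, peptide and explant health before interpreting it. I'm booking fed females for 13:00, with fed males alongside to show that the assay works.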